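## Gephyrin trimers fail to assemble in plain buffer

When reconstituting gephyrin with collybistin, you might pool the clean trimer peak, discard larger species as aggregate, and expect open, SH3-lacking collybistin (CB2SH3-) to bind. Without lipid, those trimers form no complex detectable by size exclusion, although the column can miss weak binding. Gephyrin's higher oligomers do form one, and stay enzymatically active. The complex elutes in the void, nominally above 5 MDa, which gives no true mass or stoichiometry. Brain lipids let trimers assemble too, and higher oligomers with lipids yield the most.

Assembly needs gephyrin's E-domain to dimerize. The dimerization-blocking G483D/S505F variant forms neither higher oligomers nor the complex, even with brain lipids. Whether dimerization also explains the difference between wild-type pools isn't established, since higher oligomers could simply hold collybistin through more binding sites. The advice below works either way.

## Choosing the pool and the lipid

Keep the higher oligomers (apparent mass about 1.2 MDa) separate from the trimers (about 315 kDa) during preparative size exclusion, and use them for reconstitution. Mix 1.5 nmol each of gephyrin and CB2SH3- in 90 µL, incubate for 30 minutes on ice, and run on Superose 6 at 4°C.

For more complex, add 1.5 nmol of Folch fraction I brain lipids in dodecyl maltoside (DDM) micelles, with 0.01% DDM in the running buffer. The usual trimer pool works this way too, yielding about as much as lipid-free higher oligomers. DDM alone does not help. Folch is an undefined mixture and shifts collybistin's own elution, so include it in the matching single-protein controls.

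For a defined system, give higher oligomers 1.5 nmol of PI(3,4,5)P3, PI(3,4)P2 or PI(4,5)P2, at 10 mol% in POPC-DDM micelles. Expect roughly double the void peak of POPC alone, with PI(4,5)P2 giving the least. PI(3)P, PI(4)P and PI(3,5)P2 give no detectable gain. Whether defined phosphoinositides rescue trimers isn't established.

## Deciding for your own preparation

This behavior holds for E. coli-expressed rat gephyrin P1 and CB2SH3- under these conditions. It isn't established for SH3-containing collybistin, eukaryotically expressed gephyrin, bilayers or other concentrations. Neither pool of phosphomimetic S325D gephyrin assembles, even with Folch, and the isolated E-domain also fails with Folch. Trimers remain suitable for glycine receptor β-loop binding.

Run both pools from one preparation with collybistin, with and without Folch-DDM, beside each protein alone, and put the void fractions on a gel. If either protein alone gives a comparable void peak, address aggregation first. If your trimers form the complex in plain buffer, keep using them. If both proteins reach the void only with higher oligomers or lipid, adopt those conditions, and combine the two for the highest yield.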